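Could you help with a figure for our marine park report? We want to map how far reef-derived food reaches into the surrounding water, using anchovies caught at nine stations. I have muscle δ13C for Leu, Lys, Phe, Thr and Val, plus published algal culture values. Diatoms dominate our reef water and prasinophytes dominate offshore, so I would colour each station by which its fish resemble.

A map drawn now could show a feeding boundary that is mostly noise. Your panel lacks isoleucine, without which cultured diatoms and prasinophytes can overlap. Missing lysine would matter much less.

The evidence comes from one library, so check yours. Run linear discriminant analysis on the cultures with and without Ile, subtracting each sample's panel mean afresh, and compare cross-validated diatom–prasinophyte errors. If the pair merges, obtain Ile for the anchovies before colouring stations. Failing that, map centred Phe, Thr and Lys without algal labels, since pooling the two sources would erase your gradient.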